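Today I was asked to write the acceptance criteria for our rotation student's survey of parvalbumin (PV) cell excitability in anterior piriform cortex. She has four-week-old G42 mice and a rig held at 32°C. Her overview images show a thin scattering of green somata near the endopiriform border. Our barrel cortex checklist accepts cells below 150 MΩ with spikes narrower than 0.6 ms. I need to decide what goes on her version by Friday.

My first impulse is to relax both cutoffs a little, but that assumes she has the same neurons in smaller numbers. So few cells, lying so deep, could be another type altogether. Piriform G42 cells are in fact adapting, with resistance around 450 MΩ, half-widths around 1.0 ms and top rates near 70 Hz. Even doubling our resistance limit would reject most healthy ones.

I will judge quality by seal, access resistance and stability. Since 10 pA should give about 4.5 mV, I will specify increments of 5–10 pA. She should also patch green neocortical cells in each preparation, because normal fast spiking there argues against damage.

For the survey itself she needs PV-Cre animals. We can compare labeling density and depth, z-score the intrinsic properties from both lines, and see whether Ward's clustering separates them. If it does, the G42 cells get their own category. My expected values have little evidence behind them, and I do not know whether these cells contain PV, so I will schedule pilot recordings and staining.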